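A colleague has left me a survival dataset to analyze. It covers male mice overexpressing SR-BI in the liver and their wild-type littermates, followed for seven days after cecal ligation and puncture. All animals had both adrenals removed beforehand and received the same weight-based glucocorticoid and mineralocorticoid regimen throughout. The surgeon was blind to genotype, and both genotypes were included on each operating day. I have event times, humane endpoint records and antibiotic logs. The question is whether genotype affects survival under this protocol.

With this kind of line, I would normally worry that the liver has deprived the adrenals of HDL cholesterol, leaving transgenics with less corticosterone during sepsis than their controls. That requires the mice to depend on their own glands. These animals have none, and both genotypes received the same hormone supply. Unequal adrenal reserve cannot separate the groups, so the ordinary two-group analysis is right and I need no additional arms.

1. I'll match animal identities to genotypes and check age, weight, operating day and antibiotic dosing. Any exclusions must follow the rules set before surgery.

2. Time zero will be the cecal procedure. Death and euthanasia at a humane endpoint both count as events, because censoring the sickest animals would flatter their group. Mice alive on day seven are censored then.

3. I'll draw a Kaplan-Meier curve for each genotype, show the numbers at risk, and give seven-day survival with 95% confidence intervals.

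4. The main test will be a two-sided log-rank test, stratified by operating day, since the severity of this procedure varies between sessions.

5. For effect size, I'll fit a Cox model with genotype as the predictor and the same strata. I'll check proportional hazards using the curves and Schoenfeld residuals. If that assumption clearly fails, I'll report the difference in restricted mean survival time through day seven.

6. I'll interpret the estimate together with its interval. A wide interval spanning no effect leaves the question open and does not show that the genotypes are equivalent.

If there is a clear difference, I can report it as an effect of genotype on sepsis survival in males under fixed hormone support. Identifying the mechanism would take further measurements, such as bacterial counts and cytokines, but the question I was given can be answered from these files.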